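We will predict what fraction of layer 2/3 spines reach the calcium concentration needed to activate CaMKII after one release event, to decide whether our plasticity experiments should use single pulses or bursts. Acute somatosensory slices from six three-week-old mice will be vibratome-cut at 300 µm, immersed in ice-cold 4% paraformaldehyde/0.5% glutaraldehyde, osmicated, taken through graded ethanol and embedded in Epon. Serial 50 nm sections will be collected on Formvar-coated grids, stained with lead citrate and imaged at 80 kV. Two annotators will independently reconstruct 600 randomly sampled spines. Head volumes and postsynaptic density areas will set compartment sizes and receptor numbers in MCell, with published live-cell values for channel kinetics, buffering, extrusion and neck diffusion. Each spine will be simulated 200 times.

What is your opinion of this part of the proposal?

The predicted fraction depends on how much calcium enters each spine and the volume into which it spreads. Sections of 50 nm sample a typical head several times, so tracing resolution should be adequate. Thin necks are harder to reconstruct, but neck diffusion comes from live measurements. Two hundred simulations per spine should also capture random channel opening well enough for a population estimate.

The harder question is whether the reconstructed heads are the size they were in life. The kinetic values describe hydrated cells, whereas the geometry comes from tissue that has been fixed, dehydrated in ethanol and embedded. That processing commonly shrinks tissue, although spine heads need not follow the slice as a whole, and findings on whether they shrink vary between labs. Both annotators would faithfully trace the same distortion.

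Shrinkage might seem harmless because a smaller postsynaptic density is assigned fewer receptors, offsetting the smaller head. However, area scales with length squared and volume with length cubed. As a rough illustration, 15% linear shrinkage leaves 72% of the area and 61% of the volume, raising influx per unit volume by about 18%. If the receptor density was itself derived from similarly shrunken tissue, receptor numbers would be about right and the excess would be roughly 60%. Buffering and extrusion would modify these figures without reliably removing the bias. Because the activation threshold is an absolute concentration, many borderline spines could cross it artificially, making single pulses appear sufficient when bursts are needed.

The proposal therefore risks overestimating the responding fraction. That direction is likely, though the size is uncertain. It should proceed with one change: calibrate the geometry against layer 2/3 head volumes measured in matched living slices, for example by super-resolution imaging, keeping postsynaptic areas on the same basis as the receptor density and carrying the correction's uncertainty through MCell. Single pulses would then be a reasonable choice only if they remain sufficient across that range.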